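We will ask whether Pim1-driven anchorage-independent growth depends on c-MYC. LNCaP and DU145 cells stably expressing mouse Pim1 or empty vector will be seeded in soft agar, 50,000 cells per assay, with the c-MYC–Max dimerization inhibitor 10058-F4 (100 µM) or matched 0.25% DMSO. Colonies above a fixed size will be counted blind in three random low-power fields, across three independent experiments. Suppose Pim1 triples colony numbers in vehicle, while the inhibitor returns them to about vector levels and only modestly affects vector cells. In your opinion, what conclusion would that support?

I start with what makes this kind of inhibitor experiment work. 10058-F4 was characterised largely in cells driven by MYC itself, where lowering MYC activity, or even MYC protein, is the intended effect. Using it to place MYC downstream of another driver silently requires that the driver remain intact.

Can I assume that of Pim1? It is a short-lived, constitutively active kinase, so its output follows its abundance and depends on continuous synthesis. A heterologous promoter protects against some transcriptional effects, but not against reduced translation or faster degradation. Prolonged exposure to 100 µM of a weak, imperfectly selective compound could cause either. Losing most of the excess Pim1 would return colonies to vector levels while barely affecting vector cells, exactly the pattern proposed. That much loss is plausible for an unstable protein, and nothing here measures it.

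I also wonder about general toxicity, since slower growth can push colonies below a fixed size cutoff. But explaining a roughly threefold drop that way should also cost the vector cells substantially, so their modest response makes it unlikely.

I would conclude that Pim1 promotes anchorage-independent growth and that this gain is sensitive to 10058-F4. That is consistent with c-MYC dependence, but does not distinguish it from loss of Pim1. I would blot for mouse Pim1 in both lines after several days at 100 µM, then repeat the assay with partial c-MYC knockdown. If the colony advantage disappears while Pim1 protein persists, I would accept c-MYC dependence.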